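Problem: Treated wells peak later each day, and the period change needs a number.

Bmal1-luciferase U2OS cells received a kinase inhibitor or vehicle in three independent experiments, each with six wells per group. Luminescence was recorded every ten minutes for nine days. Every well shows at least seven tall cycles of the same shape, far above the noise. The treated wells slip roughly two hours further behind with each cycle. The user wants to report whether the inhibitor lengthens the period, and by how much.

Solution: Fit a damped cosine and compare the groups as usual.

The choice of estimator becomes a concern when traces contain only a few shallow cycles. Changes in shape can then move peaks, troughs and crossings differently, even producing significant effects of opposite sign. Such traces need each marker analyzed separately alongside the fit. Here, every well has at least seven strong cycles of constant shape, so the markers move together and one estimator will serve.

1. Remove spikes and discard the first 12 hours. Subtract a centered 24-hour moving average and smooth over three hours. Use the same window for every well, such as hours 24 to 192.

2. Confirm rhythmicity for the record. Remove an exponential trend from each raw trace and test whether the circadian spectral peak exceeds a background proportional to 1/frequency². Report the fraction passing in each group.

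3. Fit y = A·exp(−kt)·cos(2πt/τ + φ) to each processed trace. Here A is amplitude, k is damping rate, τ is period and φ is phase. Overlay the fits on the data to catch any that failed to converge.

4. Subtract the mean vehicle period from the mean treated period.

5. Shuffle the treatment labels within each experiment 10,000 times, recalculating that difference each time. The two-sided p-value is approximately the fraction of shuffles giving a difference at least as far from zero as the observed one. A single planned comparison needs no multiple-testing correction.

6. Report the group means, their spread, the difference and the p-value.

A lag that grows by about two hours per cycle should correspond to a fitted period about two hours longer. If the test supports that difference, state plainly that the inhibitor lengthens the period in these cells.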